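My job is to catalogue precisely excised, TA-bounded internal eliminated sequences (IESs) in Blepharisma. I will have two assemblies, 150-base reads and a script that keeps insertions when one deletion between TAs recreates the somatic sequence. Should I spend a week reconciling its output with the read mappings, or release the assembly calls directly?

Direct release would let one rigid criterion dispose of candidates unseen. Such criteria fail selectively, on whichever real cases lack the expected form. Requiring the marker gephyrin, for instance, misses inhibitory synapses disproportionately on neuronal cell bodies.

My script expects one IES per gap. In Paramecium, two separated by a few retained bases merge into one insertion, generally fail, and both go uncounted. I can only suspect that here, but the reads should help me find out.

I'll take the week. I'll test rejected insertions and read-only sites as tandem pairs, with spacers as short as one base. Both parts must be TA-bounded and no shorter than my smallest confident IES, and removing them must recreate the somatic sequence exactly. I'll add pairs only with reads spanning the spacer and outer junctions.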